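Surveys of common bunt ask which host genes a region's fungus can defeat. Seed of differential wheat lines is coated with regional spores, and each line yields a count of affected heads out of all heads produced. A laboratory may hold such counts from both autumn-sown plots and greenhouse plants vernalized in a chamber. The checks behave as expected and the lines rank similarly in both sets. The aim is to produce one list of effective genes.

Bunt incidence is a property of a line and an inoculum in a particular environment. Write a line's field percentage as F and its greenhouse percentage as F + d. After long, constant vernalization, d tends to be positive, but it varies among genes.

The two settings then give opposite verdicts whenever F ≤ 10 < F + d. Highly resistant checks stay below that boundary and susceptible checks start far above it, so neither reveals the trouble. Similar rankings cannot exclude it either, because scores can rise without changing order. And since d varies, subtracting an average will not recover F.

We must therefore measure F directly. Using only randomized field plots from at least two seasons, calculate F = 100 × heads with any bunt / all heads. Declare a gene overcome when F repeatedly exceeds 10. Accept passes when the susceptible check reaches about 50%, and repeat doubtful cases outdoors. Retain genes that fail only inside, noting possible environmental sensitivity, and leave them unresolved if their lines cannot survive winter.

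Knowledge of d is sparse, and cold has not been isolated as its cause. Estimate it locally for each line by using one spore batch in both settings.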